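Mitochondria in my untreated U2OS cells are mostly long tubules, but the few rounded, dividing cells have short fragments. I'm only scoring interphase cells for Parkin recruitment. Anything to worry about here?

No, that's normal. Mitochondria fragment as cells enter mitosis, largely because CDK1/cyclin B activates the fission protein Drp1, and they fuse back into tubules in the daughter cells. Long tubules in interphase are what you want to see in healthy U2OS cells, and scoring only those cells is sensible.

A few habits will keep the scoring clean:

1. Use the same exclusion rule in every condition. A Hoechst or DAPI stain lets you exclude cells by their condensed chromosomes. Don't go by mitochondrial shape, because depolarisation fragments mitochondria in interphase cells too.

2. Score Parkin by its overlap with a mitochondrial marker. TOM20 staining works well at early time points, while a matrix protein such as HSP60 is safer later, as Parkin drives TOM20 degradation. Dyes that depend on membrane potential, such as TMRE, will lose their signal.

3. Run vehicle and positive controls alongside your samples. Either 10 µM CCCP or 10 µM oligomycin plus 4 µM antimycin A usually gives clear recruitment within one to two hours, while Parkin should stay diffuse with DMSO alone.

4. Compare cells with similar, moderate Parkin levels. U2OS cells have little endogenous Parkin, so you're presumably expressing it, and the amount affects how quickly recruitment becomes visible.

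5. Count about 100 cells per condition in each of three independent experiments. Do it blind to treatment if you can, and pick fields in the DNA channel so that striking cells don't bias your choice.

If a treatment noticeably increases the number of rounded cells, note the fraction you exclude, since that could reflect toxicity or mitotic arrest. Otherwise, just state in your methods that mitotic cells were excluded, and carry on as planned.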